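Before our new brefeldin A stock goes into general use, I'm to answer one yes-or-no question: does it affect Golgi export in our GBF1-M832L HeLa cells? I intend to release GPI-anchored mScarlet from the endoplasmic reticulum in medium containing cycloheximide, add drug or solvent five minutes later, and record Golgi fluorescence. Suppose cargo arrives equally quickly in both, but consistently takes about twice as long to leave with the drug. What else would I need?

Nothing else. I would worry if I were using a weak effect to dismiss a sorting factor. In HeLa cells, losing the adaptor AP-1 hardly delays GPI-anchored cargo until microtubules are removed with nocodazole, so a claim of little contribution needs measurements both ways.

My job, though, is only to say whether export is affected. A clear delay with normal arrival answers that, and a stronger effect without microtubules could not change the answer. I'll compare the half-times of decline from peak as planned and, given that delay, record a yes.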